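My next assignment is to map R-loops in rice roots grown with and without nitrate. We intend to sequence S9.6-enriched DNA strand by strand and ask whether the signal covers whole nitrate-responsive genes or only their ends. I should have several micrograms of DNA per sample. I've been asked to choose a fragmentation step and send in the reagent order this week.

The question is about how far peaks reach, so a restriction digest is a poor fit. Most edges would just tell me where the enzymes cut.

My first impulse is to order whichever single-strand nuclease is cheapest, but they aren't interchangeable. In Arabidopsis, mung bean nuclease preserves the restriction-based pattern with strong strand specificity, and together with sonication it greatly lessens the pull toward restriction sites. Give that DNA an equal dose of S1 and the map resembles the restriction-based one much less, with weaker enrichment at known peaks. So S1 stays off my order.

I'll incubate purified DNA overnight at 37 °C with mung bean nuclease at 5 U per 100 µl, clean it with phenol-chloroform, and sonicate to roughly 250 bp. S9.6 capture and a single-stranded DNA library follow.

Those conditions work for Arabidopsis seedlings and are my starting point for rice. I'll check that the first root sample gives stranded peaks that RNase H pretreatment abolishes. The TaKaRa mung bean enzyme goes on today's order.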